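A cell biologist might reasonably assume that a serum-free medium which coaxes blood vessel cells into tubes would do the same for their lymphatic cousins. Instead, these form mostly solid cords, possibly because signals for retreat dominate. Given the right additional drugs, they make branching tubes. A test tailored to one candidate can make a capable relative look incompetent.

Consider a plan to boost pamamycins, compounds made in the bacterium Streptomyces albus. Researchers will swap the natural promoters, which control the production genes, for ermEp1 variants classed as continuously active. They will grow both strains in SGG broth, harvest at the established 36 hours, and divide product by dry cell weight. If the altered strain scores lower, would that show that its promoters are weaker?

The procedure was established for one contestant and is being applied to another, so a poor fit can pass for poor ability. The altered bacterium is in the lymphatic cells' position, with a borrowed timetable in place of a borrowed medium. At 36 hours the original is around its peak, while its rival may have barely begun. Even powerful promoters could be written off as feeble.

With ermEp1 replacements, pamamycins can first appear at about 24 hours rather than 12, and go on building up for days. When a promoter acts, how hard it drives its genes, and how well it matches its partner are three separate measurements. The researchers should track product and cell weight twice daily for at least four days, until output flattens. They should read each promoter's activity through a reporter gene at those same times, and compare strong pairs with mixed ones before choosing a strain and its harvest hour.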